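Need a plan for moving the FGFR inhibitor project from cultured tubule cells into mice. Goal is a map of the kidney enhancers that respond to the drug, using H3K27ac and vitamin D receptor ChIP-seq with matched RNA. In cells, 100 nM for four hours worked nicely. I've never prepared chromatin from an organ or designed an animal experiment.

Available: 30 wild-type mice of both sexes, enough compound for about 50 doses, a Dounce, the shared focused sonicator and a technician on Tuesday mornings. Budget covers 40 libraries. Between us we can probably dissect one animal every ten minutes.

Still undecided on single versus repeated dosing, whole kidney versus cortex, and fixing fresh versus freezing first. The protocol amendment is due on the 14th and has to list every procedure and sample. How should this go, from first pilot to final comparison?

I'd use a single dose and snap-frozen cortex. One dose limits secondary phosphate and vitamin D changes, cortex enriches for proximal tubules, and freezing lets you balance ChIP batches.

1. Optimize chromatin with four untreated mice. Compare fresh and frozen cortex, fixing in 1% formaldehyde for ten minutes, quenching, Douncing and shearing to 200 to 500 bp. Test VDR at Cyp24a1 against a gene desert. If it's weak, try DSG before formaldehyde.

2. Pilot with twelve mice, three each for vehicle and drug at four and eight hours. Use a published mouse dose, since 100 nM won't convert. Choose the earliest time with reduced Egr1 and increased Cyp27b1. Even one dose may shift hormones that drive these enhancers, despite normal calcium and phosphate. This isn't always seen, so check FGF23 and PTH at one hour and harvest, and calcitriol at harvest.

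3. Compare six treated and six vehicle mice, balanced by sex, leaving two spare. Use two Tuesdays with both groups on each, staggering doses 15 minutes apart. Collect plasma and freeze cortex separately for each assay.

4. Make 36 libraries, three per mouse, plus four inputs pooled by sex and treatment. Include sex and day in the analysis. If hormones shifted, retest key enhancers in your cells at fixed hormone levels, adding a structurally unrelated FGFR inhibitor, before calling them direct.

In the amendment, list weighing, vehicle, route, dose range, both times, monitoring, humane endpoints, the one hour tail bleed, anesthesia, terminal bleeding, euthanasia, both kidneys and plasma for phosphate, calcium, FGF23, PTH and calcitriol. Include optional repeat dosing and a calcitriol injection as a VDR positive control now, to avoid a second amendment.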